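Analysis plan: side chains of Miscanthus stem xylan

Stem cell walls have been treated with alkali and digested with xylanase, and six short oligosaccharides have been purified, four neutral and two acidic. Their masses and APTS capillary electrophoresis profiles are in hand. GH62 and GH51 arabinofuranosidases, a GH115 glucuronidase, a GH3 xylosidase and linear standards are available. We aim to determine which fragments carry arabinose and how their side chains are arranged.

Rationale. Assignments will rest on the comparison of GH62 with GH51. Matching linkages to enzymes overpredicts cleavage, because arabinose can withstand prolonged digestion with excess GH62 when an adjacent xylose bears arabinose or glucuronic acid. GH51 can remove such residues, so GH62 alone could miss clusters.

Validation. Support for this behaviour is narrow, and results vary among laboratories. We will first test our preparations on known isolated and adjacent substitutions under the assay conditions.

Predictions. For every candidate structure, we will record each side chain's linkage, any cap, and whether either neighbouring xylose is substituted. Isolated, uncapped arabinose will be predicted to yield to GH62. Crowded arabinose will be predicted to remain unless validation shows that our enzyme tolerates it.

Digests. Separate aliquots will receive GH62, GH51 or buffer, starting with 2 μM enzyme for 24 hours at 21 °C. A substrate with isolated arabinose will serve as the activity control. Cleavage will be scored against the buffer aliquot, since mobility does not give the sugar count of a branched fragment.

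Interpretation. The two digests will be read together.

| Outcome | Provisional reading |
|---|---|
| Both enzymes cleave. | Isolated arabinose is present. |
| Only GH51 cleaves. | The arabinose has a substituted neighbour. |
| Neither enzyme cleaves. | Arabinose may be absent or capped. |

Fragments resisting both will receive GH3, once its ability to remove xylose caps is verified. Failure will be inconclusive, as crowding might also block GH3. Likewise, GH115 resistance will not exclude glucuronic acid, which adjacent arabinose can protect.

Confirmation. Fully debranched products must migrate with the expected linear standards. Positions and linkages will be reported only after tandem mass spectrometry or NMR.

Scope. We will draw no conclusions about rates, intact polymer, doubly substituted xyloses, or acetylated or feruloylated material.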